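In neutropenic rabbit models of invasive pulmonary aspergillosis, it is usual to assume that animals start out negative for serum galactomannan and to assay all sera at the end. However, some rabbits have a galactomannan index above 3 before inoculation, and it stays flat throughout the experiment, making their treatment response uninterpretable. The evidence is anecdotal and comes from one laboratory, but the loss can reach about a third of your response data. It happens in catheterized rabbits given cytosine arabinoside, methylprednisolone and prophylactic antibiotics. Whether it extends to untreated rabbits, mice, or other colonies, diets and assay kits isn't established.

These readings are probably false positives, but their source isn't established. Particular rabbits may bring the signal with them. Alternatively, preparation could create it through antibiotics, catheter fluids or dietary galactomannan crossing the gut during immunosuppression. In that case, screening on arrival would miss it, and replacements could turn positive too. Testing at both stages covers either possibility.

1. Assay each rabbit on arrival, and repeat any positive test during acclimatization.
2. Assay again after preparation, and read the results before allocation and inoculation. Treat an index above 3 as disqualifying and retest weaker positives, since the best screening cutoff isn't established.
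3. If rabbits are persistently positive from arrival, first try replacing them with screened reserves, and check the supplier and feed. Replacement costs extra animals, and whether it prevents the loss of data isn't established.
4. If rabbits turn positive after preparation, test the drugs and fluids and review the feed before preparing replacements.

If you find high baselines only after inoculation, exclude those rabbits' galactomannan data while keeping their pharmacokinetic data. Do not subtract the baseline instead, because a flat trace would then look like complete suppression. Before fitting an exposure-response curve, check that the retained controls show rising galactomannan and that each dose group still has enough animals. Base exclusions on pre-inoculation values, and report them by group.

For rabbits with a confirmed negative baseline, it is still reasonable to assay the later sera together at the end. If your whole batch is negative at both stages, keep the baseline check and hold only a few reserves next time. If galactomannan is your endpoint, inoculate a rabbit only after you have read its baseline and found it negative.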